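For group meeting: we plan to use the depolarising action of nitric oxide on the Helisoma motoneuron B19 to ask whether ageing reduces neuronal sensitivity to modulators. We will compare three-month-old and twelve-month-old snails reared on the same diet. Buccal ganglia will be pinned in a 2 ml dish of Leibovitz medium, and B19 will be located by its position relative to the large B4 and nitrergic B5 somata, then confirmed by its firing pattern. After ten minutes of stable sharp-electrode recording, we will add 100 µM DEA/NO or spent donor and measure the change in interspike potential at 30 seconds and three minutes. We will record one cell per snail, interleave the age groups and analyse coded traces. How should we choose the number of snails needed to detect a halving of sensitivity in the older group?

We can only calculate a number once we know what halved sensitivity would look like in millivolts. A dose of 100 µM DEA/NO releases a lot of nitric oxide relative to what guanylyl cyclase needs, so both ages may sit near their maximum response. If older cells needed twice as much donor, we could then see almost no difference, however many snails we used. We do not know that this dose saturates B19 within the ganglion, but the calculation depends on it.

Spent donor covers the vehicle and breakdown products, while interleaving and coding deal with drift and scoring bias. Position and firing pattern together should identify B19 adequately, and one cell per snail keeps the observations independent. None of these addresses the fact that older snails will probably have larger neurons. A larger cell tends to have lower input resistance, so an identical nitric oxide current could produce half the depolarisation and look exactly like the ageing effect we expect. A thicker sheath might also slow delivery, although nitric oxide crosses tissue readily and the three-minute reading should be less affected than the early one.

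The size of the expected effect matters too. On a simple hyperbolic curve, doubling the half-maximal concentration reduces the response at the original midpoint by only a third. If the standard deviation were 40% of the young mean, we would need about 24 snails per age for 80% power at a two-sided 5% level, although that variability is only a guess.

That arithmetic also assumes B19 starts near the bottom of its curve. Does it, with a nitrergic neuron beside it? Ambient NO could already hold it near the top, and lowering our dose would not help. Whether this happens had to be discovered by recording. On limited evidence, a depolarisation of a few millivolts in isolated B19 almost vanishes in the ganglion and returns when NO synthesis is inhibited.

Our pilot will therefore compare vehicle with 1 mM L-NAME plus 100 µM 7-nitroindazole, applied for one to two hours, in a few snails of each age. A larger donor response after inhibition would support masking by endogenous NO. In that case, we will run the whole age comparison in inhibited ganglia at a roughly half-maximal dose, recording input resistance to account for cell size. The three-minute mean and variance under those conditions will replace our guess of 24 snails. If no response emerges, we will resolve that before committing more animals.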